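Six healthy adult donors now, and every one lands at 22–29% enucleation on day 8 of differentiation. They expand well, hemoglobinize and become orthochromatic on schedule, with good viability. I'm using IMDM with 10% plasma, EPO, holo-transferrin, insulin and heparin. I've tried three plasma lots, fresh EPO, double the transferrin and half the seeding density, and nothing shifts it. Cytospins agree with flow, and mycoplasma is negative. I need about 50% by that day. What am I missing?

My best bet is the IMDM itself, which can limit day 8 enucleation even with 10% plasma. Human plasma-like medium (HPLM) has nutrient and salt levels closer to blood and can bring 50% within reach, though which components matter is unknown.

- Test the base first by splitting cells between IMDM and HPLM at the start of differentiation, matching supplements and density and feeding on days 3 and 6. If HPLM wins, you can simplify to 2% human serum, 3 U/mL EPO and 500 µg/mL holo-transferrin, without insulin or heparin. Keep 4 U/mL heparin if you stay with plasma.
- Check timing by keeping one IMDM culture fed and counting on days 8, 10, 12 and 14, since enucleation often keeps rising. If it reaches 50%, you could start differentiation correspondingly earlier.
- Residual SCF or dexamethasone delays terminal maturation. Wash twice at the switch and, if you use dexamethasone, compare withdrawing it two days earlier or adding 1 µM mifepristone.
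- Prolonged expansion can lower the final plateau. Try switching cells three or four days sooner, accepting a smaller harvest.

Run these side by side with three donors. A late rise in the control indicates timing, while improvement in a test arm identifies the fix. Record reticulocytes per cell seeded too, and exclude extruded nuclei from both flow and cytospin counts, since including them lowers both results.

If everything plateaus near 30%, try MS-5 stromal coculture or a three-phase protocol without steroids. If you simply need a preparation that is at least 50% enucleated on day 8, scale up and use a primed leukoreduction filter, which typically gives over 90% purity, though you may lose half the reticulocytes.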